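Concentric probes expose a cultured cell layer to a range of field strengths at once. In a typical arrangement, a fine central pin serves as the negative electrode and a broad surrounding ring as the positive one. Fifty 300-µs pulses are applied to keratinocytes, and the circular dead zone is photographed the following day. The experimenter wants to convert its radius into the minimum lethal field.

Two changes should precede that conversion. First, make the broad ring the cathode. At durations from about 100 µs upward, a fine cathode can accumulate bubbles that alter the field unpredictably. Second, stain with propidium at 2–4 hours, before shedding and regrowth shrink the circle and exaggerate the threshold. Then measure the radius around the central anode and multiply the simulated field per volt there by the applied voltage. Experience varies between laboratories, so look for gas at the highest voltage and compare staining times in separate wells.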